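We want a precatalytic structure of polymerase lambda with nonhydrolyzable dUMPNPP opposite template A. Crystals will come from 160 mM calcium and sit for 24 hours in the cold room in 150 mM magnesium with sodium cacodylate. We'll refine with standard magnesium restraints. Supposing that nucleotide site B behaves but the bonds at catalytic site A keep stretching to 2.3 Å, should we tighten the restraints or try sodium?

Both options assume that whatever was bound before the transfer has gone. A large excess of competitor doesn't guarantee that within a given time, and displacement at one position can finish while another remains largely unchanged.

For you, the leftover would be calcium. Tight restraints would disguise its longer bonds, while sodium would fit those bonds under the wrong name, since both ions sit about 2.3-2.5 Å from oxygen. Either way, you would miss the main occupant.

After a soak like yours, lambda's site A can remain around 70-80% calcium. The reason is unknown and the figure is only a starting estimate, but neither pure magnesium at B nor turnover in a companion crystal rules it out.

Loosen the restraints and model 0.7 calcium with 0.3 magnesium. Refine the occupancies to a sum of at most one, holding the B-factors near those of the ligands. As a cross-check, refine calcium alone to occupancy p. For a full site, the calcium fraction is roughly (18p − 10)/8, so 0.87 means about 70%, and 0.56 is compatible with none. Turn to sodium only if the bonds stay long without excess scattering.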